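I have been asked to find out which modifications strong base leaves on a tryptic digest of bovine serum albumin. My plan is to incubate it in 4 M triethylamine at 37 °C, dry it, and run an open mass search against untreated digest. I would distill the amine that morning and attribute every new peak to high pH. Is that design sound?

Not yet. Even distilled triethylamine carries trace acetaldehyde, which at this strength gives peptides a +26.016 Da adduct that outlasts drying. I would wrongly blame pH for it. I need to search that shift on N-termini and lysines and include a non-amine base at matching pH.

If the adduct interferes, I'll give 179 μmol triethylamine 20 minutes at room temperature with 12 μmol n-propylamine, made to about 40 μL with water, before adding 2 nmol peptide. That dose isn't guaranteed for a digest, so I'll verify the adduct is gone before interpreting anything.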